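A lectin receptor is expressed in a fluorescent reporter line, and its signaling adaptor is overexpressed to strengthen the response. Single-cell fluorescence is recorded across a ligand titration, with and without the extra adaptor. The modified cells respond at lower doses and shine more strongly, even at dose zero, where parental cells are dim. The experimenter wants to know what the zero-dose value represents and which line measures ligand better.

Let L be the added ligand and S the effective dose of glycans already in the culture. Schematically, fluorescence is F = b + f(g(L + S)), where b is binding-independent output, g is adaptor gain and f is a saturating response.

At L = 0, F = b + f(gS). Raising g therefore lifts the baseline without any change in b, so equating baseline with spontaneous activity overestimates b.

To shrink the S term, occupy the receptor with a monosaccharide that cannot cluster it. For dectin-2, compare 25 mM mannose with 25 mM nonbinding galactose and plain medium. Stored reporter decays slowly, so allow about 48 hours before a 16-hour mock stimulation. A selective fall, with an unrelated pathway unaffected, supports self-recognition. This account has limited experimental backing and needs that test for each lectin.

Because S and g vary among cells, amplification can also widen distributions while saturation limits their separation. Brightness can thus rise and EC50 fall as information is lost. Compare lines by capacity, C = max[H(L) + H(F) − H(L, F)], using binned F and H = −Σp log₂p, and maximizing over dose probabilities. Remove sampling bias by regressing C on inverse sample size and taking the intercept.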